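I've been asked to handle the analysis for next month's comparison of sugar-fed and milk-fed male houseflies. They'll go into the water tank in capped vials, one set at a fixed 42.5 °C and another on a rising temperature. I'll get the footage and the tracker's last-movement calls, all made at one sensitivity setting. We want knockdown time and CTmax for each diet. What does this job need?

Tracked last movement in submerged houseflies errs in opposite directions: it is earlier than manual scoring at fixed heat, yet gives a higher CTmax on ramps at the same threshold. Nobody has established why. I therefore can't let one check cover both assays.

I'll score some videos myself from each diet in each assay, subtract my values from the tracker's, and test method and method-by-diet effects per assay. Agreement lets me keep the tracker's values. A steady gap gets reported, with comparisons confined to that assay. If the gap depends on diet, I'll score everything in that assay manually.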